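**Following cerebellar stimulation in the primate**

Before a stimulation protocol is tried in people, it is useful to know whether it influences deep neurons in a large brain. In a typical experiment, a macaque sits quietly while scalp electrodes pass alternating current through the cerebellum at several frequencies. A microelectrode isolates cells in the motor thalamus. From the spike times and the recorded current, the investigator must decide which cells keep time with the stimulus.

A cell can keep time by favoring two opposite points in the cycle. Cerebellar folding probably encourages this, since reversing the current excites differently oriented Purkinje cells. The standard score, PLV1 = |mean(exp(iθ))|, averages such spike phases θ toward zero, so a low value cannot establish that a cell is unaffected.

At every frequency, therefore, examine the phase histogram and add PLV2 = |mean(exp(2iθ))|, in which opposite peaks reinforce each other. Accept a response when the greater score exceeds 4.2/√N, where N is the spike count. Test this conservative criterion against unrelated false cycle lengths, allow for repeated testing, and make sure that conclusions hold when it is varied. An accepted response is bimodal if PLV2 is the greater score. Present both tuning curves.

Recording artifacts can also yield paired peaks, so subtract a moving cycle-averaged template and compare spike waveforms across phases.

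In anesthetized rats, paired peaks are commonest near the most effective frequencies, around 100 Hz. Whether awake primates share that range is uncertain, which is why no frequency should be skipped.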